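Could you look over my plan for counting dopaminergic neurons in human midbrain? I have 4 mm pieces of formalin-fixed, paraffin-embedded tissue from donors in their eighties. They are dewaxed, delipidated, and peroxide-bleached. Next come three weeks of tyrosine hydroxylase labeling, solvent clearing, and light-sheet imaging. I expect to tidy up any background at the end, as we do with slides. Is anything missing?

A hasty count could include glowing lipofuscin or, if you quench after labeling, miss neurons whose signal was suppressed too. Quench now, before any antibody. Use 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness. Wash in PBS for an hour twice, then overnight. The effect will outlast your staining.

Evidence for this order is qualitative and varies between labs. First image treated and untreated spares identically, including no-primary controls, and confirm that pigment fades while background-subtracted labeling holds at the surface and center.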